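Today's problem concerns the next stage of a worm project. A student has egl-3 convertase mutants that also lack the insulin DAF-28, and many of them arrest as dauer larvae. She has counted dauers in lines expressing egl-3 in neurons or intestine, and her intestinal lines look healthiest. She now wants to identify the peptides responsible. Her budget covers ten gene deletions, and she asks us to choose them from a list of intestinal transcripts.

A shortlist drawn straight from those transcripts could miss every relevant peptide. An intestinal convertase transgene can sometimes rescue as well as a neuronal one even when the key substrates are detectable only in neurons. Secretion may explain this, although cleavage outside cells has only been inferred. Support is narrow and laboratories disagree, with other phenotypes responding only to expression in certain neurons. She must find out which case is hers.

Before she spends that budget, have her compare expression between lines, since the gut may simply make more enzyme. She should add a muscle line and score it against non-transgenic siblings. Muscle normally lacks EGL-3, so rescue there would suggest action at a distance. Then comes the decisive experiment for location: she deletes endogenous egl-3 separately from neurons and intestine in the daf-28 background, counts dauers, and confirms with single-copy rescue.

Meanwhile, she maps peptide expression independently and keeps neuronal candidates on her list. Finally, she deletes candidates in the rescued strain. If rescue depends on a peptide, losing it should bring dauers back.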